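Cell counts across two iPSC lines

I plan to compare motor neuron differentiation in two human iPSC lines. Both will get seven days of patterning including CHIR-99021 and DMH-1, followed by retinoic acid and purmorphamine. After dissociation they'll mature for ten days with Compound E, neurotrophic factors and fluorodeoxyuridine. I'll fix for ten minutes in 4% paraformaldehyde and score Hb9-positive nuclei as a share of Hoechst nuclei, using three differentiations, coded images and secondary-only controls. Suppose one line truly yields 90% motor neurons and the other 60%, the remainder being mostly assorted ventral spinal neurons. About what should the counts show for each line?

The measured fraction equals the true motor neuron fraction, reduced by any motor neurons missed and increased by any other cells that stain. The second error would not cancel between these lines, because non-motor neurons make up 10% of one culture and 40% of the other. Any Hb9 staining among them would inflate the poorer line four times as much and narrow the gap.

Some spinal interneurons do express Hb9, and a secondary-only control cannot reveal them because their staining is genuine. They are, however, a small subset, while the major ventral interneuron classes are generally Hb9-negative. If, as a rough and generous allowance, 5% of the remaining cells stained, the counts would become 90.5% and 62%. To lift the poorer line to 70%, a quarter of its other cells would have to express Hb9. That would require strong enrichment for a rare subtype, which is not expected in an assorted ventral population.

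The opposite error is that some motor neurons lower Hb9 as they mature or adopt particular subtype identities. This would distort the comparison if the lines matured at very different rates. After only ten days of maturation, however, these are young neurons for which Hb9 remains a suitable marker, and ten minutes in paraformaldehyde is appropriate for preserving its nuclear staining. A few dim cells may be missed, but there is no reason here to expect a loss approaching the 30-point difference.

The counts should therefore show about 90% Hb9-positive nuclei for the first line and about 60% for the second, each within a few percentage points. The planned staining should recover the difference between the lines well.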